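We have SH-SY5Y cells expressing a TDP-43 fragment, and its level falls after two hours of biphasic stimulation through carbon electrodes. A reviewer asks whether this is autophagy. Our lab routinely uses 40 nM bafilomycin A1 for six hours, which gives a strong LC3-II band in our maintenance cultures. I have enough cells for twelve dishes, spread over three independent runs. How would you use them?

Use them to measure the fragment and the strength of the block together. Stimulation can wipe out most of the LC3-II increase you see in maintenance cultures, and fragment loss would then say little about autophagy.

1. In each run, assign one dish each to vehicle-sham, bafilomycin-sham, vehicle-stimulated and bafilomycin-stimulated.
2. Dose at time zero and stimulate from hour four to hour six without removing the drug.
3. Lyse all four at hour six. Any delay could let LC3-II rebound.
4. Blot the fragment, LC3-II and a loading control, and make sure the drug raises normalized LC3-II under sham.
5. For LC3-II, calculate R = (bafilomycin-stimulated − vehicle-stimulated) / (bafilomycin-sham − vehicle-sham).

If R stays around one, interpret the fragment normally. That is quite possible, as the evidence for interference is narrow. If R is well below one given your scatter, do not tell the reviewer that persistent loss is autophagy-independent. Check viability and lysosomal acidity, then consider lysosomal protease inhibitors or ATG7 depletion. Those are untested remedies here and need their own validation during stimulation.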